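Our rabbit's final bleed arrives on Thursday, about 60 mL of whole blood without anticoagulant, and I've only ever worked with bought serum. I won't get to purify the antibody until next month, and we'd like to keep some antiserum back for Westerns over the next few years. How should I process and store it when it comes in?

Let it clot, spin off the serum and freeze it in aliquots. Don't freeze the whole blood, because the red cells will lyse.

If it arrives fresh, leave it for about an hour at room temperature. Free the clot from the tube wall with a sterile pipette, then refrigerate overnight so it contracts. If it arrives already clotted, just loosen it and refrigerate.

On Friday, pipette off the serum and spin at 2,000 g for 15 minutes at 4 °C. Spin the clot separately for a few more millilitres, keeping that portion apart if it is very red. Expect 25 to 30 mL altogether. A pink tinge is harmless.

For Westerns, I'd freeze about 5 mL in 100 to 200 µL aliquots, enough for 500 blots at 1:1,000 in 10 mL. Freeze the rest in 5 to 10 mL portions for purification. It keeps for years at −80 °C, or at −20 °C in a freezer without automatic defrost. There's no need to heat inactivate it.

Keep a thawed aliquot at 4 °C with 0.02% sodium azide, leaving azide out of HRP secondary solutions. For occasional use, add an equal volume of glycerol and pipette straight from −20 °C. Next month, thaw the bulk in the fridge, spin at 10,000 g and filter at 0.45 µm before purifying.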